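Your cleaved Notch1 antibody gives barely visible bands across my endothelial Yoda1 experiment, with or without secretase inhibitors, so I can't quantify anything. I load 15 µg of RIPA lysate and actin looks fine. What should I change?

Most likely too little cleaved Notch1 is reaching the blot. The fragment is scarce, nuclear and short-lived, so actin can look fine while it is barely detectable. Lyse confluent cells directly in a small volume of hot SDS sample buffer, sonicate, and load the equivalent of 40 to 50 µg. Try harvesting 30, 60 and 120 minutes after Yoda1 in case you are missing the peak.

Transfer and detection are the next suspects. The fragment runs near 110 kDa, so use an 8% gel and wet transfer to PVDF with no more than 10% methanol. Incubate the primary overnight at 4°C at the strongest recommended concentration, and use a high-sensitivity substrate.

Include a positive control on that gel: treat cells with 5 mM EDTA in calcium-free PBS for 15 to 30 minutes at 37°C, with and without 10 µM DAPT added an hour beforehand and kept present. Collect any cells that detach. You should see a clear band that DAPT removes. If your current faint bands persist with inhibitor, they may be background.

If only the control works, use fresh Yoda1 and try nuclear extracts. If it fails too, confirm that your cells express total Notch1 and that the datasheet lists your species, then send us the lot number and blot image, as the antibody may be at fault.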